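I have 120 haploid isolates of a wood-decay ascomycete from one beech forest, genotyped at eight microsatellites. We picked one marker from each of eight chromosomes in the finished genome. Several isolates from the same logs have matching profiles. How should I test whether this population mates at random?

A hasty result from all 120 isolates could mistake repeated sampling of one individual for nonrandom mating, so the usual clone correction is needed. The standardized index of association, r̄d, can also be inflated when markers overlap or sit side by side, as can happen in panels designed without a genome. In that case you would first keep one marker per group. Yours lie on eight different chromosomes, so they are physically unlinked and you should keep them all.

Import the table into poppr as haploid data and define multilocus genotypes from all eight markers. Check that the genotype accumulation curve levels off, then apply `clonecorrect`. Run `ia` with `sample = 999` on both versions of the data, basing your conclusion on the corrected one.

A nonsignificant result is consistent with random mating, although it does not prove it. A significant one indicates association that marker overlap cannot explain. Before attributing that to clonality, consider mixed lineages or recent admixture, and test any sufficiently large lineages separately.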